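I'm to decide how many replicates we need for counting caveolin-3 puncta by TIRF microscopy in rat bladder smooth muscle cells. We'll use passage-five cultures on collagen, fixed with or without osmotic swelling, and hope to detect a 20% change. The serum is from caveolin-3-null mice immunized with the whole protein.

Any power calculation assumes that I know what I'm counting, and here the label has to pick out one protein from among its kin. If that protein is rare, faint recognition of a common relative can furnish nearly every count. Replication only makes such a bias more precise.

Caveolin-1 also forms surface puncta, and smooth muscle has plenty. I don't know how much caveolin-3 these cells have after five passages, so I could end up attributing caveolin-1's behaviour to it.

That's only a suspicion, drawn from blots of another family, but null hosts can make antibodies to paralogs they still carry. The serum's origin settles nothing. I'll first blot passage-five cells beside skeletal muscle for all three caveolins, with purified standards, and then stain verified caveolin-3 and caveolin-1 knockdowns beside controls. If the staining proves to be caveolin-3, I'll estimate replicates from its variation between cultures. If caveolin-3 is undetectable, I'll ask for different cells.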